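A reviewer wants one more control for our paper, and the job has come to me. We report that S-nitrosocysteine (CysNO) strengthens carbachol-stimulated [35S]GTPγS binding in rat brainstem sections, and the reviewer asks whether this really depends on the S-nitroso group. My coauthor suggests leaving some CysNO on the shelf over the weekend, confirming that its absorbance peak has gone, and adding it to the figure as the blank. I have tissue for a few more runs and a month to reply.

First I must test the weekend solution as a treatment in its own right, against untreated and pH-matched vehicle sections. Two days of light and air can turn CysNO into a mixture that almost shuts down receptor-stimulated binding. Used as the blank, it could exaggerate our enhancement enormously. The missing peak would prove only that the CysNO had decayed.

Carbachol alone will not tell me enough, so I will add lysophosphatidic acid and an adenosine A1 agonist, using sections where those responses are clear. Fresh donor reduces the former and hardly touches the latter. If everything collapses under the old solution, I will report nonspecific interference and drop it as a negative control. If it matches vehicle throughout, it can stay. I have to find out directly, because this behavior is documented only qualitatively, for one donor aged one way, and nobody has identified the species responsible.

The fresh arm starts with one volume each of 100 mM cysteine, 100 mM sodium nitrite and 150 mM HCl. After ten dark minutes, I neutralize with 1.5 volumes of 100 mM NaOH, read the concentration near 335 nm and use it at once. Sections get 1 mM during an hour of GDP loading, under foil, in dithiothreitol-free buffer with 1 mM EDTA.

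Because fresh donor may raise binding without agonist, every arm gets its own basal slides. The figure will show 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

The reviewer's real answer will come from two further experiments. In one, I add 1 mM dithiothreitol during radioligand labeling, which should erase the enhancement. In the other, I compare fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP with CysNO. If only the S-nitrosothiols act, and their effect is reversible, I can write that the results support S-nitrosylation, while acknowledging that they do not rule out S-thiolation.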